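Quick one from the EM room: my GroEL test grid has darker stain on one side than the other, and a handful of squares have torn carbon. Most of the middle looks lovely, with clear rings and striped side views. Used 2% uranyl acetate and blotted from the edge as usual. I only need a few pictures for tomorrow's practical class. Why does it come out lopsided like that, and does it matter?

That's normal, and it doesn't matter for your class. Clear rings and striped side views are just what GroEL should look like, so take your pictures from the middle of this grid.

When you blot from the edge, the liquid drains towards the paper and leaves a wedge-shaped film. Where that film dries thicker, more uranium remains and the image is darker. Many people aim for this gradient, because it means that somewhere on the grid the stain depth will be right. A few torn squares are routine too, as thin carbon breaks easily during handling, blotting and drying.

Choose intact squares a little away from the tears, since damaged film tends to drift. Look for pale, well-separated particles in an even grey background. Around 40,000 to 60,000 times magnification and 1 to 1.5 µm underfocus should work well. Focus on a neighbouring patch, then move across to record, so the stain stays fresh.

I'd take one overview, a few fields containing both views, and close-ups of a sevenfold ring and a four-striped side view, all with scale bars. The particle is about 14 nm across, which makes a nice measuring exercise. A shot each of thick and thin stain would also show the students why you hunt around before imaging. Save the pictures today and keep the grid dry in its box, where it will last for months.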